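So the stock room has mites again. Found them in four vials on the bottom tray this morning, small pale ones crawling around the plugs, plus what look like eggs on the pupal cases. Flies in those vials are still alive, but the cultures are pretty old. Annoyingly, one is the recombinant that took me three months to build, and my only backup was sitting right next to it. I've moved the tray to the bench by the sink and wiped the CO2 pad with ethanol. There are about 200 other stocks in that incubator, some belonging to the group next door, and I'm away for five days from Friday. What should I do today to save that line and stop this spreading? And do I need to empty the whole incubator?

You can very likely save the line, and you needn't empty the incubator unless mites turn up on other trays. They sound like ordinary culture mites, which thrive in old vials.

- Today, anesthetize the recombinant adults on a disposable card and pick mite-free ones under the microscope. Set up two or three fresh vials with tight, dense plugs, using both copies of the stock.
- Transfer them daily until you leave, and have a colleague continue every two days. Later transfers are the cleanest. If adults are scarce, rinse wandering larvae and move them to fresh food.
- Keep the originals quarantined in another room, over a soapy water moat, until the rescues produce larvae. Bag and freeze other infested vials once those stocks are secured, since the open tray by the sink can spread mites.
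- Inspect the rest of that tray, neighboring trays and the oldest vials elsewhere. Wash trays in hot soapy water and wipe shelves and tools with 70% ethanol.
- Tell the neighboring group today so they can check theirs.

If mites are widespread, flip everything before Friday, move it out and clean the incubator, heating it above 50°C for several hours if it allows. Either way, recheck weekly for a month, and keep a clean recombinant backup in another room.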